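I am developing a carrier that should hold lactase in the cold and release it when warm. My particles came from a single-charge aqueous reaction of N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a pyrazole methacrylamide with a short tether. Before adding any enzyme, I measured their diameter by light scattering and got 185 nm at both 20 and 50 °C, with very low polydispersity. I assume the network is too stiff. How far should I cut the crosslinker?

Leave the crosslinker alone until you know there is VCL in those particles. At this loading, a quickly consumed monomer with pyrazoles hugging the backbone can form particles essentially by itself. They are uniform, and loosening them will not supply the missing thermoresponsive polymer.

Put a known mass of dialyzed, dried carrier into deuterated chloroform with weighed benzyl benzoate, and take a proton spectrum. Using an isolated pyrazole peak above 6 ppm, multiply the moles of standard by the pyrazole-to-standard ratio of integrals per proton. This gives comonomer moles. Convert those to grams, subtract from the sample mass, and divide by 139.2 to estimate VCL moles, disregarding crosslinker.

A result near zero, with no poly(VCL) peaks, explains your constant diameter. Your best option is then a long-spacer pyrazole methacrylate. To keep the current monomer, use less or give VCL and crosslinker a head start of about three minutes, which only partly corrects the enrichment. Recheck composition, shape and reversible shrinkage before loading lactase. Revisit stiffness only if VCL proves plentiful.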